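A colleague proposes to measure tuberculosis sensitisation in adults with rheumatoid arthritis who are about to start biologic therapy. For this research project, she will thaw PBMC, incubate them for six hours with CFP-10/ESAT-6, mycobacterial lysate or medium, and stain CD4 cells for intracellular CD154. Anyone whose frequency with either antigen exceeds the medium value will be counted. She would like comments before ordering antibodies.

Most people would begin with the same subtraction, since CD154 marks antigen-activated CD4 cells. Yet in 18-hour cultures of thawed PBMC from South African adolescents, it leaves a CFP-10/ESAT-6 signal in more than half of those who have yet to convert by interferon-gamma release assay (IGRA). Conversion significantly raises IFN-γ, TNF and IL-2, but not CD154. Whether this extends to six-hour cultures from arthritis patients is unproven, and laboratories report differing results. I recommend the following starting design.

Above all, she should order antibodies to those three cytokines as well, and define her endpoint as CD4 cells producing at least one.

She should then replace subtraction with two requirements. Each patient's stimulated and medium counts must give a false discovery rate no greater than 0.01 in MIMOSA, a Bayesian mixture model, and the stimulated frequency must be at least triple the control. A hypothetical 0.05% against 0.03% would pass her original test but fail this one. In adolescents, the rule misses about a third of recent converters and a tenth of those with lasting IGRA positivity, so a negative call must not be used to clear anyone for treatment.

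Only CFP-10/ESAT-6 should decide status, because lysate also detects responses to BCG and environmental mycobacteria. Patients with CD154 but no cytokine response belong in a separate table, with a note that specificity has not been confirmed.

Before the main run, she should process IGRA-positive and IGRA-negative patients from the same clinic, scoring CD154 and cytokines by subtraction and by the two requirements. If CD154 distinguishes them, she may use it under those exact conditions.

My recommendation is to proceed with the expanded panel and register cytokines as the primary endpoint.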